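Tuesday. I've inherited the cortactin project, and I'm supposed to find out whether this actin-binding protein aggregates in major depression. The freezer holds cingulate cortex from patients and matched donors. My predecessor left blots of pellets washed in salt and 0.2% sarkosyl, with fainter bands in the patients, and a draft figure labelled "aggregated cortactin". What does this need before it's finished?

I should redo the comparison with a harsher extraction, after showing that it clears actin yet keeps a known aggregate. The old bands may mostly be normal cortactin sitting on filaments, and losing that could conceal rising aggregation.

I'll pilot cold, sequential pellet washes: 0.5% Triton, 1.6 M sucrose with Triton, 1 M NaCl with DNase for 16 hours, then 0.5% sarkosyl. If actin lingers, I'll strengthen them. If aggregated tau in my reference tissue disappears, I'll back off. The precedent is slim, so I'll blot both preparations together.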